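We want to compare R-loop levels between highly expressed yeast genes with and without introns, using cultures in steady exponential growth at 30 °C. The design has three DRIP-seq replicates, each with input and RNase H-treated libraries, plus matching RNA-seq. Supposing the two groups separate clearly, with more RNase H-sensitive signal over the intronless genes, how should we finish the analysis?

Analyse the DRIP-seq in the standard way. A second assay, crosslinked RNase H1 immunoprecipitation, earns its place when DRIP shows nothing at an acutely induced gene, as at heat-shocked HSP104. Your cells are growing steadily, and in the outcome you describe DRIP already resolves the difference, leaving no blank result to explain.

Calculate enrichment over input for each gene and confirm its loss after digestion. Match the groups for expression and length, then estimate their difference in each replicate. If it holds, report it on the strength of DRIP-seq.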